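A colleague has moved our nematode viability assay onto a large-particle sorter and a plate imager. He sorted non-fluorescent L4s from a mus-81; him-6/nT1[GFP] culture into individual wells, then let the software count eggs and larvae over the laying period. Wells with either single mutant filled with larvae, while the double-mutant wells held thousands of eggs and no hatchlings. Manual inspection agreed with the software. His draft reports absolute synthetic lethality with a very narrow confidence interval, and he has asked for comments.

Reporting absolute lethality would assign to the two mutations a result that may depend on the stock they came from. The sorter removes animals carrying nT1, but every selected animal still had an nT1 mother. For this genotype, nT1-derived homozygotes can give no viable progeny, whereas hT2-derived ones give roughly 15–20%. The narrow interval describes counting error and says nothing about a bias shared by every well.

The most important change is to the source strain.

1. Outcross the mutations at least four times and build mus-81/hT2; him-6, using GFP-marked hT2. Freeze it promptly, since him-6 destabilizes the genome.
2. Sort non-green L4s whose mothers were green. Start from selected green adults, because a bulk culture may contain later-generation homozygotes, whose viability fluctuates.
3. Calculate the fraction of eggs that hatch per mother, with both single mutants in the same run.
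4. Multiply the single-mutant viabilities to get the independent expectation. Typical values of 0.84 and 0.43 give about 36%, so hatching at around half that level is still a synthetic reduction.
5. On separate plates, try to grow the double homozygotes for several generations without a balancer, and genotype the survivors. A continuing line is direct evidence against complete lethality.
6. Repeat with a second allele to reduce the chance that a background suppressor explains survival.

If nothing hatches again, recover the genotype from unbalanced heterozygotes by genotyping as a further check. Some zeros hold up, as with slx-4; him-6.

Meanwhile, the draft should say that no eggs hatched from homozygotes derived from this nT1 stock, and that the balancer may contribute. If the routes disagree, he should present both and favor the one backed by propagation and a second allele. He should not propose a mechanism as fact. The cause is unknown, direct comparisons are scarce, and background differences have not been fully excluded.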